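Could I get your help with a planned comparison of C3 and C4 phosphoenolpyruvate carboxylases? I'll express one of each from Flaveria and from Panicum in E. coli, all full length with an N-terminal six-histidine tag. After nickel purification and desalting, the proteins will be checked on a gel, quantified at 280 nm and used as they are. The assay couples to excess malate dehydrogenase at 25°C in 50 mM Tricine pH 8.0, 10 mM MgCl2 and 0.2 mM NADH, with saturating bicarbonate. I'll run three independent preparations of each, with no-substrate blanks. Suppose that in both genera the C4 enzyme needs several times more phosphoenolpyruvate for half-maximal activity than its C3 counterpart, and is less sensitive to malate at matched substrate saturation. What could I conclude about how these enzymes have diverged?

You could conclude that the C4 enzyme in each genus has diverged from its C3 counterpart in the same two ways, with lower apparent affinity for phosphoenolpyruvate (PEP) and greater tolerance of malate. Flaveria is a eudicot and Panicum a grass, and they acquired C4 photosynthesis independently, so this supports convergent functional evolution.

The differences reside in the proteins themselves. All four come from the same host and are assayed alike, and E. coli lacks the plant kinase that phosphorylates the regulatory N-terminal serine. Comparing malate at matched saturation also means that the tolerance is not simply a result of unequal competition by PEP.

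One might wonder about placing a tag near that regulatory region, since it could shift the absolute constants somewhat. However, the active site and the main malate-binding residues lie far along the chain, and all four proteins carry the same tag. To create your result, six histidines would have to affect C3 and C4 enzymes differently by severalfold, and do so in the same direction in two distant lineages. That is implausible, so the preparations can be used as they are.

The pattern makes physiological sense. The C4 enzyme must keep fixing bicarbonate in mesophyll cells containing high concentrations of malate, so resistance to feedback is valuable. PEP is also more plentiful there, making lower affinity tolerable, although your data would not distinguish an adaptation in itself from a trade-off for another property.

Report the half-saturating PEP concentration, the Hill coefficient where curves are sigmoidal, and the malate IC50, with C4-to-C3 ratios for each genus and errors from the three preparations. State that the values describe unphosphorylated enzymes at pH 8.0, where malate inhibition is weaker than near neutrality. Whether both lineages reached this behaviour through the same substitutions is a further question for sequence comparison and residue swaps.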